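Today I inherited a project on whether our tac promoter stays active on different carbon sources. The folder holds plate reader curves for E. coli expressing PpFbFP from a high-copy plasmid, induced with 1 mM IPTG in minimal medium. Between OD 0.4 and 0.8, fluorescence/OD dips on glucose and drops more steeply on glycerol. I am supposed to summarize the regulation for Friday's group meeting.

Ordinarily I would read fluorescence/OD as promoter activity, but that assumes the reporter keeps pace with transcription. Strongly expressed PpFbFP can produce this very pattern, glycerol effect included, without any regulation. Protein breakdown contributes, and limited flavin supply is an unproven second explanation. I need matched constructs differing only in reporter: iLOV as the replacement and GFP as the benchmark. I will grow them aerobically on both carbon sources at several IPTG levels and compare background-corrected slopes during exponential growth. Only trends that GFP shares will go down as regulation.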